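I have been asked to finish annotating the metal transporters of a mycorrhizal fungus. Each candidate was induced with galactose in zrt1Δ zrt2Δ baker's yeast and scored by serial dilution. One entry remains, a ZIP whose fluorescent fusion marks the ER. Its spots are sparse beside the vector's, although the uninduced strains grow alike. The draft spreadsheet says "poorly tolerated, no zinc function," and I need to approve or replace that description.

I cannot approve that wording, because the poor growth might be the function showing itself. Moving zinc out of the ER could overload the cytosol, however little the host imports. The evidence for this comes from a single insect protein, so I need to test it for this fungus.

Which treatment would separate the explanations? Supplying zinc could further weaken any ailing strain. Withdrawing it should not help cells that are merely burdened by a foreign protein, so a recovery would tell me much more.

I will compare the candidate and vector on induction plates containing either no chelator or 20 µM TPEN, which reaches intracellular zinc. If the vector falters, I will repeat with less. I will count rescue only if the candidate's own spots are stronger than they are without TPEN, since two equally poor rows prove nothing.

With rescue, the entry becomes "consistent with zinc transport into the cytosol," and I will check that adding zinc back reverses it, because TPEN also binds other metals. Until then, it reads "unresolved."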